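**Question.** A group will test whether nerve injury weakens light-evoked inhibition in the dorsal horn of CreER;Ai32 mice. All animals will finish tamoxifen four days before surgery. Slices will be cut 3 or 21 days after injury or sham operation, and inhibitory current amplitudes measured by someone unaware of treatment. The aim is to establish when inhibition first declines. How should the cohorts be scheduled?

**Model answer.** Observer bias is already covered by blinding. However, time since injury is tied to time since the stimulating protein was switched on. When a tool gains strength during a time course, early and late measurements have different sensitivities.

Here the cohorts get 7 and 25 days of expression. In one dorsal horn line, Ai32 responses are subthreshold at a week and take about three weeks to become useful, probably because channel levels rise slowly. Both injured and sham slices could thus show almost no evoked inhibition on day 3. An early loss would be hidden, and the decline wrongly called late. Extra replicates cannot reveal a difference between inputs that never fire.

The schedule should be built backwards from recording. Give every mouse tamoxifen at the same age, record 28 days later, and operate on day 7 or day 25. This provides both injury intervals with equal expression time, exceeding three weeks. In each group, measure labelled cells' photocurrent with a 500 ms step at −70 mV, and their spike reliability from rest at 0.1, 2 and 10 Hz, since this varies between populations and preparations. Compare inhibition only at a rate that every group follows.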